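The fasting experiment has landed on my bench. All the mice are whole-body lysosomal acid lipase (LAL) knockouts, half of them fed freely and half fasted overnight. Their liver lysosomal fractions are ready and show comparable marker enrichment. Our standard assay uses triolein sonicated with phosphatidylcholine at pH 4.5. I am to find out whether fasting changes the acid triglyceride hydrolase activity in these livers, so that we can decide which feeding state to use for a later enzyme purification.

Does the emulsifier need changing? Phosphatidylcholine alone causes trouble when LAL is part of the comparison, since that enzyme needs negatively charged phospholipids and wild-type activity gets understated. Here, though, neither group has any LAL. Everything I measure comes from the other acid lipases, which work without those lipids. Our standard assay suits the question, and I will keep it.

I will dry down enough lipid for 300 µM triolein and 45 µM phosphatidylcholine, sonicate it in 100 mM sodium acetate at pH 4.5, and add 5% fatty-acid-free albumin. Each reaction takes one volume of this and one volume of fraction holding 50 µg protein, and runs for 60 minutes at 37 °C. Fed and fasted samples will share a substrate batch and the same detergent concentration.

After blank subtraction, I will calculate one rate per mouse and compare the group means, with a confidence interval on the difference. If either state gives clearly more activity per milligram, that is the one I will recommend as starting material.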